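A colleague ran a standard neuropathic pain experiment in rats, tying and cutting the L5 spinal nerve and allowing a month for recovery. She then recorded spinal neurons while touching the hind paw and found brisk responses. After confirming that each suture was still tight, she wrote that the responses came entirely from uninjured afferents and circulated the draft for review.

Checking the suture is customary, but axons can detour around a secure knot. L5 may conduct from the sciatic nerve within two weeks and supply the paw within a month, so “entirely” is unsupported. She should search the ligature's underside microscopically for a translucent bridge. To isolate uninjured input, she should record before and after re-cutting the stump and all outgrowth at the original lesion, then confirm that sciatic shocks evoke nothing in the L5 dorsal root. Until then, her draft should acknowledge both spared and regenerated afferents as possible sources.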